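Does a weak signal mean that little is there? Probes for messenger RNA barely label the DNA fibres outside cells in a Pseudomonas biofilm. The RNA is present, but the DNA shields it, and a limited nuclease digestion brings it into view.

An antibody against a segment found only in an enzyme's precursor can similarly miss enzyme-filled vesicles, suggesting that the segment has been cut out. This happens even without detectable cleavage, possibly because a fold or partner covers it. Either way, a failure of access can pass for a difference in composition.

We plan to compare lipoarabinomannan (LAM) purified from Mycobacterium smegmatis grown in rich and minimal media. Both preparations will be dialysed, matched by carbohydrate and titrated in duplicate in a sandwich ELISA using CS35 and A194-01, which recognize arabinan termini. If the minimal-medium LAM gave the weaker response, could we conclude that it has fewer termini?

This would be counting a structure by binding, in samples that may be modified differently, and the more heavily covered sample would read lower. The termini are the counterpart of the RNA or precursor segment, with esters such as succinate as the possible shield. Extra acylation could thus be mistaken for reduced branching.

For some culture-derived LAM, mild alkali lowers the concentration that saturates this sandwich about 8- to 10-fold, probably by uncovering termini. Whether these preparations respond needs checking.

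1. Treat part of each with 0.25 N NaOH at 37 °C, comparing 30, 60 and 120 minutes, then neutralize.
2. Give control portions premixed acid and base. Desalt everything and rematch carbohydrate.
3. Titrate using antibody capture. Direct coating would penalize treated LAM, probably because its anchor has lost its fatty acids.
4. Compare EC50 values. If the gap closes, do not claim fewer termini. If it persists, confirm ester removal and seek structural evidence.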